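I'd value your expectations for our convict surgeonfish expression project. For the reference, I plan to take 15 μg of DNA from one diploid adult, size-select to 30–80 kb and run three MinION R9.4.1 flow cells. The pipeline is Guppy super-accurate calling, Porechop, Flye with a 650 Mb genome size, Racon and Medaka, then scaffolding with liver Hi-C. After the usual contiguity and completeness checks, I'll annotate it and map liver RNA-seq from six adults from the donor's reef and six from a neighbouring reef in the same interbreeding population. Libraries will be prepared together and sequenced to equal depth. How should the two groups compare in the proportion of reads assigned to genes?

Let's follow a liver transcript from the fish to the count table. While the fish is netted and carried back, its liver is alive and responding to stress hormones, so some transcripts rise over minutes to hours. After death, oxygen runs out and RNA starts to decay until we freeze or stabilize it. Could the neighbouring reef's samples fare worse? A longer boat ride might change particular genes, but a stress transcript still maps to a gene. To move the overall assigned fraction, we would need substantial degradation or a shift towards intronic or ribosomal RNA in one group. With live fish dissected promptly and libraries prepared together, we have no reason to expect that.

Now our transcript is a read looking for its place in one fish's genome. Does it have an advantage if it comes from the donor's reef? It would need to match the reference appreciably better, but these reefs share an interbreeding population, and surgeonfish larvae disperse for weeks in open water. The donor's neighbours are therefore unlikely to be its close relatives. Both groups should carry about the same scattering of mismatches, which aligners readily tolerate.

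Finally, our read needs an annotated gene where it lands. R9.4.1 assemblies polished only with nanopore reads retain small indels, especially in homopolymers, and these can break gene models. That may cost us some assigned reads, but both groups meet the same broken models. It would separate them only if one reef strongly overexpressed the affected genes.

So we should expect essentially the same proportion of reads assigned to genes in both groups, with overlapping values and any gap in the means small relative to variation between fish and libraries. Annotation and library quality will set the absolute level, and the donor's reef should have no meaningful advantage.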